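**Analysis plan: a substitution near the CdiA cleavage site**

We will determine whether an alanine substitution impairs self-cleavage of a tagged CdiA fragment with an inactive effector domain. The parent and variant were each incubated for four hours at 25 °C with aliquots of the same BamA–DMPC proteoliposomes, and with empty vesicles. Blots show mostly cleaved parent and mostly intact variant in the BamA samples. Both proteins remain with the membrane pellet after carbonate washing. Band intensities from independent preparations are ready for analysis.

We will calculate cleaved/(cleaved + uncleaved) for each lane, subtract the matching empty-vesicle value, and compare variant with parent within each preparation. Missing cleavage can reflect the membrane when a lipid such as E. coli polar extract is chosen because it supports BamA's folding activity, since CdiA appears to insert by itself and has different requirements. Here the lipid is DMPC, which suits CdiA, and the parent cleaves in the same vesicles. No lipid screen is needed. We will attribute a consistent reduction to the substitution.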